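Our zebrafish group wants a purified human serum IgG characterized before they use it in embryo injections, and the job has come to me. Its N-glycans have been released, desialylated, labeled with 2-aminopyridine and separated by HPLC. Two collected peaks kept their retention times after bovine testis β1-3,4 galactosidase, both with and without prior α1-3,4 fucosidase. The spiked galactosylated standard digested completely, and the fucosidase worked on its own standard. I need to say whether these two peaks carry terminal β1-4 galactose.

Is there any reason to distrust an unmoved peak here? There would be with glycans from zebrafish eggs, where galactose can sit β1-4 on another galactose. That cap withstands the bovine enzyme and shields the antenna's fucose, so both digests can fail while the standards behave perfectly.

But these glycans came from human IgG, whose well-characterized antennae lack that cap. The fish are only the intended recipients. My ordinary standards therefore represent the sample properly. I will score terminal β1-4 galactose as absent from both peaks and send the report without further structural work.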